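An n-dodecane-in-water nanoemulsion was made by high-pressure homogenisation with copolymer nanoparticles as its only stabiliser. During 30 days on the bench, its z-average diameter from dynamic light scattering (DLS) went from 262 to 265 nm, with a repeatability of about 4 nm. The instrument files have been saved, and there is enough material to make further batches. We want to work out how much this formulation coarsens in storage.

A z-average condenses light scattered by all droplet sizes at once into one number, so different distributions can share the same value. Dodecane is soluble enough to move from small droplets to large ones, and this ripening can broaden the distribution while the z-average hardly shifts. Exactly why it responds so little is unresolved. We therefore need a measurement that separates sizes before detecting them, which analytical centrifugation provides.

1. A droplet of diameter d under centrifugal acceleration a experiences a net buoyant force πd³Δρa/6, where Δρ is its density difference from the aqueous phase.
2. Creaming at velocity v through a liquid of viscosity η produces a drag of 3πηdv.
3. Equating these forces gives v = Δρad²/(18η), so d = √[18ηv/(Δρa)]. A droplet twice as wide moves four times as fast, which pulls the sizes apart.
4. Take 0.75 g/cm³ as the droplet density. Ignoring the denser particle shell biases absolute diameters but is acceptable for following relative changes.
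5. Measure replicate batches when fresh and then weekly. Begin with 1% v/v droplets in 2 mm cells, stepping from 500 to 4000 rpm, and convert the velocities to diameters.
6. Overlay the volume-weighted cumulative distributions. With volume fractions fᵢ summing to one, calculate the mean m = Σfᵢdᵢ and the width s = √[Σfᵢ(dᵢ − m)²].
7. Compare each change with replicate scatter, and report any coarse tail or second population. This comparison decides the answer, and s may reveal ageing more sensitively than m.
8. Check the saved files for rising polydispersity, and look for large droplets under a microscope. To test for ripening, age a squalane control, which should change little at room temperature.

The evidence covers only a few related formulations, offers no correction factor and does not mean that every flat z-average conceals growth. From the two z-averages alone, the extent of coarsening remains undetermined.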